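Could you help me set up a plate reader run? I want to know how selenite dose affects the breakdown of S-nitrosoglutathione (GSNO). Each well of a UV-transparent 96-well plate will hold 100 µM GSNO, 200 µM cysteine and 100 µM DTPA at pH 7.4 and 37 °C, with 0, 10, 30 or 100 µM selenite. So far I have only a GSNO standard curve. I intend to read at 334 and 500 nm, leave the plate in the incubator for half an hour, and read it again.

Keep the plate in the reader and follow each well from the moment of mixing. At these doses GSNO can be gone in about five minutes or less. Secondary products then raise the absorbance to a steady level, and subtracting A500 does not remove their signal. Your half-hour reading could make a finished reaction look half done, and the higher doses could seem the weaker ones.

1. Blank against buffer, keep volumes equal, and read GSNO alone. Add selenite, then cysteine. Start only as many wells as you can scan from 250 to 600 nm every 30 seconds, and continue for 30 minutes.
2. Plot A = A334 − A500 for each well. Report (A_start − A_min)/A_start and the time of the minimum. If the trace rebounds, this fraction is a lower bound, because products may appear before the GSNO is gone.
3. Inspect the spectrum at the minimum for loss of the 334 nm band. A rise in uncorrected A480 reveals the products.
4. Fit only the descent to A(t) = c + a·exp(−bt). Compare doses by b or the half-time, ln(2)/b, since extent saturates.
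5. Add wells with 0.5–3 µM selenite, which can decompose most or all of the GSNO with less interference.
6. Include wells without selenite, where loss should be minor, and wells without GSNO to show product absorbance. Do not assume you can subtract the latter, as GSNO may change how the products form.
7. Confirm release with the Griess assay. Nitrite recovery may be only about 70%, so a shortfall does not prove that GSNO remains.
8. To test turnover, add fresh GSNO with 1 mM cysteine, since thiol depletion alone can slow the reaction.

You can return to two readings per plate for any condition whose time course shows no product interference.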